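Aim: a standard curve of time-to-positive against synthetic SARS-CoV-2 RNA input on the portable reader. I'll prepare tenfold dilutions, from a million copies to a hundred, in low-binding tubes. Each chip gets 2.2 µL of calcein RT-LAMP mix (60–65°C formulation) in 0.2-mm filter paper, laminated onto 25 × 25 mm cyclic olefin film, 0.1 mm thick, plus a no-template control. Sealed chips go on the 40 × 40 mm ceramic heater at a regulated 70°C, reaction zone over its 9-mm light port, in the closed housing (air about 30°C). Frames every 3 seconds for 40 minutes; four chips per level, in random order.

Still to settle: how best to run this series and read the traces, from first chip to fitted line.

The heater is regulated at 70°C, but the reaction sits over a hole, so its temperature depends on heat travelling up to 4.5 mm sideways through plastic and paper while both faces lose heat to air.

With a conductivity of roughly 0.15 W/m/K, a total thickness of 0.1–0.3 mm and losses of about 10 W/m²/K per face, the film's excess temperature decays over only 1–1.5 mm. The reaction zone, about 4 mm across, lies mostly two to four such distances from the rim. It will therefore sit nearer the local air temperature than the ceramic's. The heater warms the air in and above the port, but even so, a rough estimate for the centre is 40–55°C. The setpoint allows a drop of 5–10°C, against a likely 15–30°C. Waiting will not help, because the film reaches this steady state within about a minute.

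At those temperatures, strand displacement and priming are slow, and a warm-start enzyme may barely activate. Traces would be flat or late and sensitive to chip position, while the no-template control would look reassuringly clean.

As built, the series is unlikely to give a usable curve, so the heating needs fixing first. Bond the chip closely to a transparent heat spreader spanning the port. About 1 mm of quartz extends the decay distance to roughly 8 mm and cuts the drop to a few degrees, and sapphire does better. Adjust the setpoint until a fine thermocouple in a wetted dummy chip reads 63–65°C with the housing closed, then confirm that a million-copy chip amplifies about as promptly as a tube reaction. Run the randomised series with timing from placement, average frames over 15–30 seconds, subtract each baseline and apply one threshold rule. Fit time-to-positive against log copies over levels where all four chips amplify, reporting failures separately instead of scoring them as 40 minutes.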